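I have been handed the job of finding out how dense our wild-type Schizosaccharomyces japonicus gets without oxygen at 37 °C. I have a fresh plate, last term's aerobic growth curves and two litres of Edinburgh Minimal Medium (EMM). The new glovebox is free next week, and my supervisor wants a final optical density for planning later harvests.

I can skip sterols, and EMM at this temperature can give about aerobic speed. Still, labs get different EMM outcomes and nobody knows why, so I need a trial in our glovebox before quoting anything.

Stored lipids could fuel the first divisions and fool me. I'll take an anaerobic EMM preculture to the end of exponential growth, reinoculate at 37 °C and measure that culture's plateau. If it stalls while aerobic EMM and anaerobic yeast extract with supplements (YES) support growth, I'll use YES or the other tested option, buffered, supplemented yeast nitrogen base.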